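A spider kept for years in 95% ethanol on a warm shelf can still yield RNA for thousands of genes. Dehydration probably slows the breakdown, and software needs only overlapping fragments to rebuild each sequence.

Similarly, digesting tissue with collagenase cuts collagen IV into pieces that routine mass spectrometry searches miss. Yet it remains among the strongest signals from basement membranes, the sheets that support tissues, probably because its ends resist the enzyme. Both measurements need only a remnant of the original.

**Exercise**

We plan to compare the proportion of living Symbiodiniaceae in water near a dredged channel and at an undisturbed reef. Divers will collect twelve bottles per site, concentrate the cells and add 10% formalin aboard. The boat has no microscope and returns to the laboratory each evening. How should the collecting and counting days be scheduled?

**Solution**

The schedule depends on what survives a destructive step placed before the measurement. Such steps often spare the small feature that a test detects, so assuming total loss creates needless work.

Formalin corresponds to the ethanol or enzyme, and a cell's response to dye is the possible remnant. Dismissing it would mean extra trips for fresh water, or counting intact cells, which probably overstates the living share. The analogy cannot establish that this remnant survives, however. That is a particular finding, thinly supported and unexplained.

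Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue, while those already dead admit it. Begin with a day for fixing and staining healthy and heat-killed controls, confirming that they separate. Then collect on consecutive days and count soon afterwards, storing further controls alongside the samples. Stain with 0.16% dye for five minutes, score golden-brown cells as alive at fixation and blue cells as dead, and calculate brown/(brown + blue) for each bottle.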